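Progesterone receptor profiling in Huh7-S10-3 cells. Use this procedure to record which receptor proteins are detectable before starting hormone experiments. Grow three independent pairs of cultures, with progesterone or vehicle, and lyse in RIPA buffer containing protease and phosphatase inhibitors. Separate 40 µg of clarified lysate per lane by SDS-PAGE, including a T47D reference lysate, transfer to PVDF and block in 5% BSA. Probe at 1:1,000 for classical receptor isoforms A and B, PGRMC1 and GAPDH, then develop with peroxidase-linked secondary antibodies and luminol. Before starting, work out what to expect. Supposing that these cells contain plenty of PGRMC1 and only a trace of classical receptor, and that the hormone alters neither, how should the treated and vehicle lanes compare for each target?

Treated and vehicle lanes should look alike for every target in all three pairs. Expect a strong PGRMC1 band of equal intensity at roughly 25 kDa and an even GAPDH band at about 36 kDa. Classical isoforms A and B should be faint or undetectable under both conditions, while T47D should show them clearly at roughly 90 and 120 kDa.

Band intensity follows the amount of protein loaded and its abundance in the cells. Each lane receives 40 µg and the hormone changes neither receptor, so treated-to-vehicle ratios for PGRMC1, normalised to GAPDH, should be close to one.

A trace of classical receptor could fall below the detection limit of the blot. That limit applies equally to treated and vehicle lanes, however, so it cannot create a difference between them, and the purpose here is to record what is detectable. The T47D bands confirm that the antibody and transfer worked. Record PGRMC1 as abundant and unchanged, and the classical receptor as faint or not detected in 40 µg of lysate, with or without progesterone.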